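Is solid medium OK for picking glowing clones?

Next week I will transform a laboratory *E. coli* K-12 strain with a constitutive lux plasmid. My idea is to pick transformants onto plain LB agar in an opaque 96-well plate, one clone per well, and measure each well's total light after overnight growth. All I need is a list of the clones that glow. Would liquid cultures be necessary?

Best answer: Compare each clone with wells containing the untransformed host on the same agar. A signal clearly above those controls answers your question, provided it is not spillover from a bright neighbour.

Agar can mislead in antibiotic screens, where an overlaid reporter may survive around the well's edge and make a strong producer look inactive. Your wells contain no inhibitor, and light from any part of one is evidence that its clone glows. Stay with the agar plate and streak out the clearly luminous clones.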